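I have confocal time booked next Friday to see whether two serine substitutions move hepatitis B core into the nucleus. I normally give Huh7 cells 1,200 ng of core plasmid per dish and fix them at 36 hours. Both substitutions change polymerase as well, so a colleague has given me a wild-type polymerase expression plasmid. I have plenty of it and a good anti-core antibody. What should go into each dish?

Give each dish your usual core dose and about 150 ng of polymerase plasmid. Stay under 240 ng, one-fifth of the core mass, since surplus polymerase can make a nuclear mutant appear cytoplasmic. That boundary is loosely established, so also try swapping polymerase for empty vector.

At 36 hours, even wild type may be quite nuclear, especially if expression is low. Pilot it at a few doses and times before Friday. Then treat all three constructs identically in dose, timing and antibody, and make sure a Western shows similar amounts of core.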